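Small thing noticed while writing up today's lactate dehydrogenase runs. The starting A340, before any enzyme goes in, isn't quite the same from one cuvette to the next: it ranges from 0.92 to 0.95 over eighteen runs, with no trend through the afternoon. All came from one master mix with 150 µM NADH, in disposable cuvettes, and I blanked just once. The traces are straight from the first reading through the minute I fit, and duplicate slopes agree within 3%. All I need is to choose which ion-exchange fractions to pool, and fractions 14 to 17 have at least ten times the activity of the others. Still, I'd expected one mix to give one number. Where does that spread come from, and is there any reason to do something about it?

That spread is normal, and there's no reason to do anything about it. It most likely comes from the disposable cuvettes, which differ slightly in background absorbance, path length and how they sit in the holder. A single blank can't correct for that. Your 150 µM NADH should read about 0.93 in a 1 cm path, and every reading is within 2% of it.

A constant offset drops out of the slope, and a path length difference of a percent or two can't affect a tenfold difference in activity. Pool fractions 14 to 17, and keep a small sample of the pool for activity and protein measurements.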